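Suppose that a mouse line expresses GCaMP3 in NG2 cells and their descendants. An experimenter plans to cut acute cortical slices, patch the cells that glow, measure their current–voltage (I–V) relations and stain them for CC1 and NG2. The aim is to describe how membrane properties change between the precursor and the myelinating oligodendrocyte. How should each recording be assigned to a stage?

Fill each cell, stain for myelin basic protein (MBP), and reserve "myelinating" for those with MBP+ sheaths. This follows from how the sample is built. Fluorescence decides which cells get patched. A linear curve and CC1+/NG2− staining then separate some from precursors, but neither measurement detects myelin. In at least one NG2-lineage GCaMP3 line, cortical cells passing all these tests lack MBP, even three months after induction. Passing them therefore cannot establish myelination. Report such recordings as putative differentiating oligodendrocytes, selected by live fluorescence.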